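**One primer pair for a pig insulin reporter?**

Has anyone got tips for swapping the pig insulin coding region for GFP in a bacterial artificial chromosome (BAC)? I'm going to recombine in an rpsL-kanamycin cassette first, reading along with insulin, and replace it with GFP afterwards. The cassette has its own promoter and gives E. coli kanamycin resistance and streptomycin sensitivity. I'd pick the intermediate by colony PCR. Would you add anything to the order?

**Best answer:** Add primers for the flipped cassette. With human transthyretin in BAC RP11-571I2, rpsL-kanamycin designed to face against the gene gives stable clones, but the design facing with it fails. Your locus might not care, but if it behaves likewise, your current order buys you no usable intermediate.

Build both in one batch of induced cells and PCR both junctions in equal numbers of colonies. Retransform positives into a streptomycin-resistant host and regrow. Keep whichever shows the right pulsed-field digest and streptomycin sensitivity, then put GFP in facing insulin's way.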